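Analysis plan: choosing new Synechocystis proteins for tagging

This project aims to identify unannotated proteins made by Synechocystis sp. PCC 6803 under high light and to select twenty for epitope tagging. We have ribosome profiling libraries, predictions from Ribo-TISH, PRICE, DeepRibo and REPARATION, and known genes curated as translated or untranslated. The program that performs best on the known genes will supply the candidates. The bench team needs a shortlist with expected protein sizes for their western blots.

The shortlist depends chiefly on how we define success on known genes. In bacteria, Ribo-TISH and PRICE frequently call short internal fragments, which share the parent gene's stop when in frame. Ranking by shared stops could thus select a program whose predicted proteins are far too small.

1. A gene will count as recovered only if its coding region and one same-strand prediction overlap reciprocally by at least 70% (`bedtools intersect -u -s -f 0.7 -r`, with genes as `-a`). Sensitivity will be the recovered fraction of translated genes.

2. Because that cutoff is a working convention, we will also report 1% and 90%. Sharp declines will prompt browser inspection for truncated calls or overlapping neighbors.

3. Tagging depends on frame, so final matches must additionally share a stop.

4. Specificity will be the fraction of untranslated genes left unmatched. Calls outside labeled genes will not affect the ranking.

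5. Candidates will come from the program that best combines sensitivity at 70%, stability across thresholds, and specificity.

Expected sizes will remain provisional until start sites are supported independently, for example by initiation-site profiling.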